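A protein's functions share structural parts, so a mutation aimed at one often damages another.

Immunologists add a sugar to HIV's coat protein to block antibodies against one bare patch. That mutation also blocks antibodies against an adjoining site, so the patch gets credit for both responses.

Pharmacologists mutate the kinase BRAF to stop it pairing, and ask whether a drug's effect survives. Some drugs also bind the mutant less well, so pairing can look necessary when less drug is bound.

Our protein facility handles requests with the same structure.

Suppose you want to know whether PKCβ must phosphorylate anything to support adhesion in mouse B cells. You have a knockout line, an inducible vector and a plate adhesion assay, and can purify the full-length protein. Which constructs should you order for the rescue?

Your inactivating substitution, like the added sugar or the pairing mutation, may reach beyond its target. If it disturbs partner binding, lost adhesion will be wrongly charged to catalysis.

In the related PKCα, D463N and D463H are both primed and inactive, yet only D463H mimics or exaggerates wild type in cells. D463N binds ATP over 1,000-fold more weakly than wild type, a possible reason. Reports are mixed even there, so for PKCβ this is a suspicion to test.

Order wild type, empty vector and at least two inactive substitutions, without assuming histidine is best. Measure ATP affinity by thermophoresis, using 50–100 nM labelled protein, 10 mM MgCl₂ and twofold dilutions from millimolar ATP. Assay adhesion with every construct at matched levels, since one mutant's failure cannot establish a need for catalysis.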